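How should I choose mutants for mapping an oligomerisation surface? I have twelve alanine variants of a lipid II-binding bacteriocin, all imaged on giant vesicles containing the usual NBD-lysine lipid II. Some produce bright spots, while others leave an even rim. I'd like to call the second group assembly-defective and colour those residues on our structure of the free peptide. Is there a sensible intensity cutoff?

No cutoff can make that assignment yet. A variant might assemble on natural lipid II but fail when the stem lysine carries NBD, and nothing you describe excludes stem involvement in membranes. Rescreen the parent and variants with about 0.4 mol% lipid II labelled at the undecaprenyl tail's omega end, including peptide-free controls. Before colouring residues, check your candidates by atomic force microscopy on bilayers containing 1 mol% unlabelled lipid II, and on bilayers lacking it. Nobody knows how common this artefact is, but comparing your two screens will help reveal it here.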